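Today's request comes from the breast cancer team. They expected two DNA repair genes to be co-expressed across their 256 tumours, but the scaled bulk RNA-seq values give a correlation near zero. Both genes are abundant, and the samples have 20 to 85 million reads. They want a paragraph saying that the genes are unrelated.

I can't write that yet. Counts often respond disproportionately to library size, so global scaling could leave one gene climbing with it and the other falling, masking a real relationship. Matching slopes could equally fake one. Abundance and an unremarkable PCA guarantee nothing.

My check is a Spearman correlation between each scaled gene and log library size, with plots for these two. If well over 5% exceed ±2/√256, or ±0.125, I'll regress log library size out of each gene's log values and retest the pair, remembering that confounded biology goes too.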